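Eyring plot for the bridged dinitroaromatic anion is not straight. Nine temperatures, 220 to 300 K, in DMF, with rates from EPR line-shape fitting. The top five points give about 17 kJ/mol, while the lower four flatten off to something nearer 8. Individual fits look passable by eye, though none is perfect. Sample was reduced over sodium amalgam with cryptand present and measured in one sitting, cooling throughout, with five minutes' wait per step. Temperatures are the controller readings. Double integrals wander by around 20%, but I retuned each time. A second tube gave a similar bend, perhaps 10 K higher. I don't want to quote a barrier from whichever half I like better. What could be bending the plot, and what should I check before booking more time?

My best bet is that the cold rates are overestimated because the fit treats other broadening as exchange. I'd check these in order:

1. The rates may have reached the fitting floor. Refit the cold spectra with the rate halved, then zero, letting the width adjust. If the fit barely worsens, those points are only upper limits. Take widths from a mononitro analogue at each temperature, including the nitrogen-dependent broadening that grows as DMF thickens. If those widths hide proton couplings, which hopping also averages, model the protons explicitly, refit the remaining width and see whether the rates move.

2. The sample may be warmer than the controller says, which also flattens the plot and could explain the 10 K shift. Put a thermocouple in a tube of DMF at the same position and gas flow, and measure the offset and settling time.

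3. The sample may be changing, since time and temperature ran together. Remeasure a surviving tube at 300 K and compare shapes. If a second species or ion pairing appears, remake it with less reduction and excess cryptand. Your retuned integrals can't settle this.

4. Saturation worsens on cooling, so compare a cold spectrum at a quarter of the power.

Next session, shuffle the temperatures, repeat the first and include a diluted sample. Consider tunnelling only if the bend survives all this. If the cold points prove insensitive, quote the warm-range barrier with corrected temperatures and explain the exclusion.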